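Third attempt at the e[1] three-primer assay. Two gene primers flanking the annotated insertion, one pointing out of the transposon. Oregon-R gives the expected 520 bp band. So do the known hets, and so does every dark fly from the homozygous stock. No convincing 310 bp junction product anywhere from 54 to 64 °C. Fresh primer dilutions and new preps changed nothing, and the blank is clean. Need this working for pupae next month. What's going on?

Most likely your stock has no insertion between those primers. The annotated exon 2 insertion is an unreliable target in e[1], though stocks may differ. True insertion homozygotes should lose the 520 bp band even if the junction primer fails, so stop optimising. To check yours, sequence that band from a dark fly and Oregon-R.

- If it is uninterrupted ebony, drop this assay. Tiling PCRs and sequencing may not find the lesion in time.
- If it isn't ebony, redesign the primers.

Meanwhile, cross to an independent ebony mutant. Dark offspring confirm the gene, though not the allele.

For next month, if any ebony loss of function will do, order e[11], whose roughly 500 bp deletion shows by ordinary PCR. Locate it in your stock, flank it, and check that known hets give both bands. If you need e[1], use crosses that give pupae of known genotype, or balance over TM6B and score Tubby. TM6B usually carries ebony itself, so ignore colour. A validated, tightly linked SNP would also work.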